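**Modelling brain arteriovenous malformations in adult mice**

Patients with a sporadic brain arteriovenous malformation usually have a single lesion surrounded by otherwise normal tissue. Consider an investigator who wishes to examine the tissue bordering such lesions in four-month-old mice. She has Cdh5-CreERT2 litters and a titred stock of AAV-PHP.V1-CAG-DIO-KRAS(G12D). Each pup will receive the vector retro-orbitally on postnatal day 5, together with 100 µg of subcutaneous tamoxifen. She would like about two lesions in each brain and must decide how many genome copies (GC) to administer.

The desired lesion count sets the dose. Under this schedule, the mean count is approximately dose/(1.6×10⁷ GC), so two lesions call for about 3×10⁷ GC per pup, a level compatible with adult survival.

Conventional gene-delivery doses are a poor starting point because they aim for widespread transduction, while each lesion needs only a rare initiating event. Even an apparently modest 1×10⁹ GC produces nearly 60 lesions and shortens survival.

Because the proportionality is only thinly supported, each lot should be checked at 1×10⁷, 3×10⁷ and 1×10⁸ GC for lesion count and survival.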